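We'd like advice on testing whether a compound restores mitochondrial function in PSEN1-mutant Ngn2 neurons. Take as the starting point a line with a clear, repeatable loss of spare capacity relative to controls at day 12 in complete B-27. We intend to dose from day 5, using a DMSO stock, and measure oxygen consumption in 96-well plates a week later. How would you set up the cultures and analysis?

With young presenilin-mutant neurons, the medium becomes a concern when mutants and controls look alike. Antioxidant-rich medium can conceal a deficit at day 12 that a B-27 minus antioxidants recipe, started on day 5, brings out. It shows by day 12 with miR-9/9* and miR-124, or by day 20 with Ngn2 alone. The pattern isn't the same in every laboratory, so anyone facing a negative result should compare both media on both days in their own lines.

Your deficit is already clear and repeatable in complete B-27. You have something to rescue, and changing the medium would only oblige you to establish your baseline again. Run the usual design.

1. Induce mutant and control neurons together, using the protocol and seeding density that give you the deficit.
2. On day 5, assign wells of each genotype to vehicle or to a range of compound concentrations. Keep DMSO equal throughout, and spread the conditions across the plate.
3. Feed on your normal schedule, renewing compound and vehicle at each change. Use one supplement lot if you can.
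4. On day 12, measure basal respiration, maximal respiration after uncoupling, and non-mitochondrial consumption after rotenone and antimycin A.
5. Subtract the non-mitochondrial rate from the other two, then divide maximal by basal to obtain spare capacity.
6. Count the cells and inspect both rates per cell. A compound that merely lowers basal respiration can raise the ratio without rescuing anything.
7. Confirm that vehicle-treated mutants fall below vehicle-treated controls, and ask how much of that gap each dose closes. Treated controls will show whether the compound also acts on healthy cells.
8. Repeat in independent inductions, treating each induction as a replicate.

Keep complete B-27 and go ahead with the day-12 dose series.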